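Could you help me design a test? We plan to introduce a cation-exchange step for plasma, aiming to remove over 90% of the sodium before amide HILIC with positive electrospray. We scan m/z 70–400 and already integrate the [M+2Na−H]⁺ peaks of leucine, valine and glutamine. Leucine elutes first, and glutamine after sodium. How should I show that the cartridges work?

You will be judging a cleanup with a detector that the unwanted substance itself impairs. In that position, the starting readings are depressed, and cleaning can lift them. PCR on cat faeces behaves this way: washing out inhibitors lets parasite DNA show up more readily.

Sodium dampens electrospray, so your existing adduct peaks are tempting but misleading gauges. They could understate removal and make you discard working cartridges.

Polar amino acids eluting after sodium can actually gain disodium area when over 90% is removed, probably because recovered ionization outweighs the reduced supply. From the little evidence available, glutamine should rise and valine may hold steady, with falls confined to the earliest, least polar compounds, such as leucine. Split a plasma pool into cartridge-treated and precipitated-only extracts at equal final volumes. Extract the sodium formate cluster at m/z 226.95 from both, and look for a drop of over 90%. Report the amino acid adducts separately.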